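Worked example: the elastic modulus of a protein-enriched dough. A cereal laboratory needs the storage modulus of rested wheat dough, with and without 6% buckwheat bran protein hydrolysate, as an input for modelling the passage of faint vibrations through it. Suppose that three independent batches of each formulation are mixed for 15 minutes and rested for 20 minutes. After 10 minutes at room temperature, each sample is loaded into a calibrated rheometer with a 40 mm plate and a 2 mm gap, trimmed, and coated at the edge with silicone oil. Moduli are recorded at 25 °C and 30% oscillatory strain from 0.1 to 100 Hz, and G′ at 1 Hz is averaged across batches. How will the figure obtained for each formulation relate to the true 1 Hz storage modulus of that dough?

Let's ask what an oscillatory test assumes. Its G′ describes faint vibrations only if stress is proportional to strain. Flexible polymer melts and rubbery gels can stay linear to tens of percent, but dough is densely packed with starch granules in gluten, and it starts softening at roughly 0.1–0.3% strain. Even 1% would be somewhat beyond that range. At 30%, we're about a hundred times over, disrupting granule contacts and weak network bonds, and the lower-frequency cycles have already worked the sample before we reach 1 Hz.

Could the error cancel between formulations? We can't assume so, because the hydrolysate may change water distribution and gluten bonding, and therefore how each dough softens. Calibration and batch averaging won't remove this bias.

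So both figures will substantially underestimate the true small-strain modulus, probably severalfold and possibly by an order of magnitude or more, and even their ratio may mislead. Our model would then predict vibrations travelling too slowly. We should run an amplitude sweep at 1 Hz on each formulation, choose a strain on both plateaus, probably around 0.05–0.1%, and measure fresh samples after letting the loading stresses relax.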